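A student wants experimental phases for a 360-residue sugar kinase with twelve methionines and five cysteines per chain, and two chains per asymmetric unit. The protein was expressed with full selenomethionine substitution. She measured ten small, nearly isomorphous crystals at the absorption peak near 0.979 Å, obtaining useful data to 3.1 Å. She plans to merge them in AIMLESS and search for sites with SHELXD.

Question 1. When can a conventional merge prevent a substructure solution?

Answer. The danger arises when Bijvoet differences are only about 1%, as in native sulfur SAD from many small crystals. Residual scaling errors can then conceal the signal despite high multiplicity. In that case, one should try local scaling and anomalous weighting in phenix.scale_and_merge before blaming the crystals.

Question 2. Which fact decides whether that concern applies to this kinase?

Answer. The protein contains selenomethionine and was measured at the selenium peak. With one selenium per 30 residues, the expected differences are several percent, comfortably larger than the errors that ordinary scaling usually leaves. Her phasing does not depend on the faint sulfur contribution.

Question 3. How should she proceed?

Answer. She should follow her plan. She indexes the crystals consistently, merges in AIMLESS with Friedel mates separate, and makes the usual checks for radiation damage and non-isomorphism. She then chooses a cutoff in SHELXC, searches for about 24 selenium sites in SHELXD, and confirms the solution by density modification.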